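Does a mutation tell you only about the thing mutated? In an enhancer, a stretch of DNA controlling a gene, destroying one factor's sites can switch expression off by freeing a repressor bound elsewhere. That repressor looks inert while its restraint is present. In general, an intact system can hide what its components are capable of.

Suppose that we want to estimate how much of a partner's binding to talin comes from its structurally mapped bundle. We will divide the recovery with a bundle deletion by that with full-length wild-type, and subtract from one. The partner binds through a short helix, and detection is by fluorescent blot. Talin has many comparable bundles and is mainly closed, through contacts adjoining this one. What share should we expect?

The calculation assigns a whole difference to the missing part. If that part restrained others, their release enters the difference too. The mapped bundle corresponds to the restraining sites and the other bundles to the repressor, except that freeing them adds signal. The share will then be underestimated, and a real site may look worthless.

Expect that it may even be negative. Deleting a proven talin domain can raise recovery above wild-type, probably because the exposed sites outweigh the lost one. A masked wild-type near background also makes an unstable denominator. Drop the percentage, and report bait-normalised recovery from at least three experiments beside tag alone. To learn which bundles can bind, use short fragments, including the mapped site, other candidates and a predicted non-binder.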